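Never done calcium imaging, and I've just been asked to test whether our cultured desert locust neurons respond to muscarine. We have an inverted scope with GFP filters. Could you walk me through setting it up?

I'd use Cal-520 AM, which suits your GFP filters. It loads cultured migratory locust neurons well, whereas they can rapidly sequester and expel several other common AM dyes. Desert locusts may differ, so pilot it, alongside Fluo-4 AM if you have that. Grow the neurons on glass-bottomed dishes coated with concanavalin A or polylysine.

Dissolve 50 µg in about 45 µl of dry DMSO for a 1 mM stock. Dilute to 8 µM in L15 with 10 mM HEPES, pH 7.3, optionally with 0.02% Pluronic F-127, and load for 90 minutes in the dark at 30 °C. Rinse with calcium-containing locust saline and wait 20 minutes. If cells lose dye, try 1 mM probenecid throughout.

Using a 20× objective, take two frames per second with dim light and a fixed exposure near 100 ms. Perfuse at 1 to 2 ml/min, record ten minutes of baseline to catch fading or spontaneous transients, then apply 100 µM muscarine for 30 seconds. Wash for five to ten minutes and apply saline containing 50 mM KCl, replacing equal NaCl, as your positive control. Finish with the ionophore calcimycin at 5 µM, which bypasses receptors to test the dye.

In Fiji, outline each soma, subtract background and plot the change divided by baseline (ΔF/F). Include a saline-only application to catch mechanical artefacts, and check that 1 to 10 µM atropine blocks responses. Only some neurons may respond, so sample several cultures.

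Practise a full session without muscarine on your first dish, looking for even, stable fluorescence and strong potassium and calcimycin responses. Until that works, a negative muscarine result means little.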